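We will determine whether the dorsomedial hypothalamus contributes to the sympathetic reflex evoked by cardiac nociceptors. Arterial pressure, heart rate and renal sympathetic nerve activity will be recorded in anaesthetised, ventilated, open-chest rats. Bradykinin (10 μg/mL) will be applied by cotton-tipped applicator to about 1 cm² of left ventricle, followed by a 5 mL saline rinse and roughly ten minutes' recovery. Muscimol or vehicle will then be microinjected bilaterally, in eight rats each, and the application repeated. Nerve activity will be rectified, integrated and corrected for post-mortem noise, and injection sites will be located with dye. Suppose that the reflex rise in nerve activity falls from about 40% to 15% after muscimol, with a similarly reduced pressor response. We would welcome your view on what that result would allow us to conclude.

Let's follow what touches the heart first. Bradykinin excites nociceptors, but it can also desensitise its receptors or sensitise the endings through prostaglandins. To explain a fall from 40% to 15%, desensitisation would have to remove over 60% of the response. That is unlikely after a brief application, a rinse and ten minutes' recovery, and we would see it in the vehicle rats too.

The cotton also presses on the ventricle, and the saline can cool it. Could we be measuring handling? Light contact should give a small, brief response beside that to bradykinin, while the rinse comes after the measurement and has minutes to wear off. Both groups get the same handling, so with warm saline and gentle application we have no good route to a muscimol-specific loss.

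In the brain, vehicle covers the pipette, fluid and any co-injected dye, which leaves what else muscimol does. It might depress sympathetic output generally or reach neighbouring neurons. This region usually supplies little resting drive under anaesthesia, so we expect a modest baseline change, and a lower baseline would by itself enlarge the percentage for an unchanged absolute rise. With noise subtracted and the pressor response also reduced, we can dismiss a scaling artefact. Dye marks the injection centre without defining the drug's reach, but well-placed injections of roughly 50 to 100 nL should act mainly on the target and its immediate borders.

So, provided the vehicle response holds up and the sites are on target, we can conclude that neuronal activity in the dorsomedial hypothalamic region is needed for the full renal sympathetic and pressor response to cardiac bradykinin in anaesthetised rats. Inhibiting it removes roughly 60% of the nerve response. That supports the proposed contribution, whether the region relays the cardiac signal or facilitates a reflex organised elsewhere.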